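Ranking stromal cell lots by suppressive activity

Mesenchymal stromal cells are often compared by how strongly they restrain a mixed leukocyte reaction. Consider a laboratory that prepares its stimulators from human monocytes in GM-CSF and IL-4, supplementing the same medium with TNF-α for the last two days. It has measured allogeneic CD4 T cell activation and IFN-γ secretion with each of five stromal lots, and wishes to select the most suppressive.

Suppression is measured against the uninhibited response, so the stimulators must be prepared properly first. IL-4 left in place during TNF-α maturation yields dendritic cells with less CD86 and HLA-DR, and can cut T cell IFN-γ by half or more. Differences among lots then become harder to resolve.

Pellet the immature cells, including the nonadherent fraction, and wash them two or three times in ample cytokine-free RPMI. Partial feeding is unlikely to suffice, because even traces of IL-4 impair CCR7 induction. Culture for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, omitting IL-4. Assess maturity by CCR7 and CD25 as well as CD83.

Support for this practice comes from one laboratory, and donors differ. Qualify each donor initially by comparing immature cells with cells matured in the presence and absence of IL-4.

Finally, retest all lots against the same stimulators and responders. After subtracting background, calculate percent suppression as 100 × (1 − response with stromal cells / response without them).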